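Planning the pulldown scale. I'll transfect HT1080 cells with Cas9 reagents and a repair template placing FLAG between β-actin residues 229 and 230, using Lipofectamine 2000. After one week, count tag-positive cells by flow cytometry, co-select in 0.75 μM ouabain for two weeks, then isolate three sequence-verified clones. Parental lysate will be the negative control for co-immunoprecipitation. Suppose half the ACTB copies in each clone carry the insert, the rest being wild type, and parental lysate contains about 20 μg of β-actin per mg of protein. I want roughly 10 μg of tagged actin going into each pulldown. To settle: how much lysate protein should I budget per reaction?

Half of 20 μg per mg gives me 10 μg of tagged actin per mg of lysate. But I am applying a parental measurement to edited clones, and treating a fraction of gene copies as a fraction of protein, so I need the tagged alleles to produce about as much as the untagged ones.

Could the insert reduce their output? Any such loss would not cancel, because the wild-type copies would still contribute to total actin while adding nothing to the FLAG pool. Still, the promoter and untranslated regions are unchanged, and a short in-frame insertion creates no premature stop codon. Residues 229 and 230 are on the surface, away from the nucleotide cleft and main filament contacts, so I see little reason for severe misfolding or turnover. Output would have to halve to double my budget. A more plausible shortfall, roughly 10 to 20%, would leave 8 to 9 μg, which is adequate for this target.

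I also wonder whether selection and cloning could shift actin abundance. Ouabain selects for the accompanying sodium pump edit, with no direct selection on actin, and cells regulate their actin pool by feedback. I would expect only modest differences, provided I use the same lysis and clearing procedure that gave the parental figure.

I would budget about 1 mg of lysate protein per pulldown, with 1 mg of parental lysate for each negative control. That should supply roughly 10 μg of tagged actin as input, and I would prepare a little extra for input lanes and handling losses.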